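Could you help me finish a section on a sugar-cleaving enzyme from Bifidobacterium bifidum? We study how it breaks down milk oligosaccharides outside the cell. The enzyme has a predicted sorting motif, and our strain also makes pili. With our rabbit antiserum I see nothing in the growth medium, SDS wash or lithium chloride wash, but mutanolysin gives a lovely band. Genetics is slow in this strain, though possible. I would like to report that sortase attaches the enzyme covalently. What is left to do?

Writing that now would mistake resistance to extraction for a chemical bond. A protein can stay out of the medium, survive both washes and appear after mutanolysin even when all sortases are missing, because digestion also lets go of entangled or firmly adhering material. We don't know how common that is, so your enzyme needs its own control.

First, put your effort into one informative mutant. Since genetics is slow, I would alter the enzyme's sorting motif. The alternative is deleting every sortase, as your pilus sortases could stay active after a housekeeping knockout. You also need a deletion of the enzyme's gene to validate the antiserum.

Next, grow the strains in parallel, keep the medium, and divide each cell pellet four ways. One portion gets buffer. Another gets 0.5% SDS for 90 minutes at 25 °C, and a third gets 1 M LiCl for an hour at 42 °C. Digest the last with mutanolysin in 0.5 M sucrose plus protease inhibitors. Keep both washes, since the mutant protein might respond to just one.

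Load the lanes so that optical density times culture volume is equal, and probe for a known non-covalent surface protein to show that the washes worked.

Then read the whole blot across strains. If the mutant enzyme turns up in the medium or either wash, report motif-dependent anchoring, or sortase-dependent anchoring if you deleted the sortases. Don't be put off if much of your lovely band persists.

Should the strains prove indistinguishable, more fractionation won't decide it. Purify the walls and see whether the enzyme stays through boiling SDS, or have a mass spectrometry facility seek its peptidoglycan-linked peptide. Only that chemistry would show the bond directly.

Meanwhile, your draft can say that the enzyme is tightly held by the wall, as sortase anchoring would predict, although strong non-covalent association has not been ruled out.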